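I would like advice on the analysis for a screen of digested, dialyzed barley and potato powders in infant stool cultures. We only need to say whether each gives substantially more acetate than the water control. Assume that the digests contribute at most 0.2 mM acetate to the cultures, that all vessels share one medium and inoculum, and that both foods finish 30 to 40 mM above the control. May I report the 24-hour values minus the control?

Yes, that calculation suits your case. Subtracting a control at the endpoint misleads when food cultures begin with an acid excess large enough to matter beside the effect, as can happen with concentrated digests even after dialysis. Your digests supply no more than 0.2 mM, and the medium and inoculum are shared. That is under 1% of a 30 mM difference and cannot alter your answer. Subtract the control as planned, mention the 0.2 mM limit, and conclude that both powders give substantial net acetate gains.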